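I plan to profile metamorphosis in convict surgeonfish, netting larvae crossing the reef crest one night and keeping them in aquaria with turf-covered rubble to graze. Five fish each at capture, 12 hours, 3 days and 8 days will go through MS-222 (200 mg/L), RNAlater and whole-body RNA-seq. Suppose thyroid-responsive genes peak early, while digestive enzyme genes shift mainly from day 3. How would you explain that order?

Whole-body RNA-seq measures each transcript's share of the RNA pooled from all tissues. Thyroid hormone acts through nuclear receptors in many of those tissues, so direct targets such as thrb and klf9 can respond within hours. Digestive enzyme transcripts come mostly from the pancreas and gut, and their shares change as those organs grow and remodel, which takes days. A few minutes in MS-222 is too brief to create that pattern, and every group receives the same treatment.

The natural explanation is that the signal comes first and the rebuilding follows. Larvae crossing the crest are already entering metamorphosis, with thyroid signalling at or near its peak. That signal starts the conversion of a plankton feeder into a grazer, including lengthening of the intestine and changes in the teeth. By about day 3, remodelling and feeding on turf have progressed enough to shift the enzyme profile, probably towards digestion of algal carbohydrates. The order fits thyroid-coordinated metamorphosis, with the new diet likely reinforcing the later digestive changes.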